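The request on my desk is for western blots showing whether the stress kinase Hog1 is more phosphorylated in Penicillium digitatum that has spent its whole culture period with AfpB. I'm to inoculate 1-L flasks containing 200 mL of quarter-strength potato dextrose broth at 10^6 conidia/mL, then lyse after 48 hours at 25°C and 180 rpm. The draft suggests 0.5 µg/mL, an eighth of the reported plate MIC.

I need mycelium before I can blot anything, and that dose risks giving me none. Half as much already blocks measurable growth in these flasks, in one strain anyway. That strain manages only about 0.05 g per flask at 0.03 µg/mL, roughly MIC/130 and some 95% below untreated cultures. So flask yield must set my dose. A short pulse on pregrown mycelium would show acute signaling, but the request is for continuous exposure. I'll change the draft to 0.03 µg/mL, confirm the yield if our strain differs, and pool enough flasks for each lysate.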